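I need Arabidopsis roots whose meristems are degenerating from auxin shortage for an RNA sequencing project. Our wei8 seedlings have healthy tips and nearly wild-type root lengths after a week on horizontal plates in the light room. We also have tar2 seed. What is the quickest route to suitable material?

The usual first move is to cross wei8 to tar2, but that takes months and may be unnecessary. Your present conditions mask the single mutant's weakness. Stand plates of wei8 and wild type vertically for three dark days, followed by four days of continuous light. Expect wei8 alone to develop strongly misdirected roots and degenerating meristems. The evidence is mainly one laboratory's images, so stain some tips with propidium iodide to check how many degenerate. If the contrast is clear, collect RNA from both genotypes grown that way.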